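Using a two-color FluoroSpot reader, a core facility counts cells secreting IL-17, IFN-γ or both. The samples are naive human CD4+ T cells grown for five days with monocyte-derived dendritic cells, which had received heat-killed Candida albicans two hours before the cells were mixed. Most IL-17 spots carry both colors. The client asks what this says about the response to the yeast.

**What would a quick report get wrong?** It would call dual secretion characteristic of Candida, although early mixing can produce it.

**Why does mixing time matter?** Dendritic cells take many hours after dectin-1 stimulation to activate TGF-β. T cells arriving sooner begin differentiating without this brake on IFN-γ, whichever instrument later counts them.

**What should the facility request?** It needs same-donor cultures primed for 3 h, for 48 h, and for 3 h with active TGF-β1 (20 ng/ml) added at mixing. If dual spots become a minority of IL-17 spots in the latter two, timing explains the phenotype.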